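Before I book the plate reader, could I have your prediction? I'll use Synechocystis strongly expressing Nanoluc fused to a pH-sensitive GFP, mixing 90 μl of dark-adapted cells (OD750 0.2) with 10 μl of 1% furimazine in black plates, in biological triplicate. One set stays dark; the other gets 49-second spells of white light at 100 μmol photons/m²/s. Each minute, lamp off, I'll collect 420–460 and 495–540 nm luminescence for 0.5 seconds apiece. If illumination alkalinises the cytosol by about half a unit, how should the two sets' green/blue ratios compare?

The signal begins when Nanoluc oxidises furimazine. The energy either leaves as blue light or passes to GFP, which emits more green as pH rises. Substrate loss dims both channels together and largely cancels over two half-second reads. Pigments absorb some escaping light, especially blue, but do so similarly in both sets.

Background could then join the signal at the detector. Illuminated cells give off delayed chlorophyll luminescence, but it lies around 680 nm and beyond, outside both bands, while prompt fluorescence vanishes within nanoseconds. Furimazine glows weakly by itself, and black plates have little afterglow. These sources would need to reach roughly a tenth of a channel's signal to compete, whereas strongly expressed Nanoluc should exceed them by orders of magnitude.

The pH shift must also survive until reading. The dark gap is at most eleven seconds, while bulk cytosolic pH should relax over roughly tens of seconds to minutes, so most of the shift should remain.

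The illuminated set should therefore show a clearly higher green/blue ratio, rising over the first few minutes towards a plateau, while the dark set stays roughly level. A rise of some tens of percent is a rough expectation, depending on the sensor's pKa and dynamic range.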